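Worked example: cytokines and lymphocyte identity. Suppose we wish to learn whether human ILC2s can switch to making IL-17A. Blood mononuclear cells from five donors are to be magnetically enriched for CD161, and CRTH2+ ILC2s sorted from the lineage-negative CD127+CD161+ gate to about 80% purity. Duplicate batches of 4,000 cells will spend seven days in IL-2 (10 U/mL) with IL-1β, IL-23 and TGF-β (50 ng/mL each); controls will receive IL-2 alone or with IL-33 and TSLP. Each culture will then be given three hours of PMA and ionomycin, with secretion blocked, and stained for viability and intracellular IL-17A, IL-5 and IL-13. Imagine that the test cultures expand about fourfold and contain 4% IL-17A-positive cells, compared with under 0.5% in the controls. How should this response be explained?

Let's start with what the stain sees. It reports any live cell that makes IL-17A when pushed with PMA and ionomycin, without telling us what that cell was seven days earlier.

So we count what went in. At 80% purity, our 4,000 cells include about 800 that aren't verified ILC2s. After fourfold expansion we have 16,000 cells, and 4% of those is 640. The contaminants outnumber the responders before they have even divided. If just 80 of them divided three times and made IL-17A, we would have the entire signal.

Are they likely to be the right kind of cell? Our enrichment favours that. CD161 and CD127 are also carried by ILC precursors that can become ILC3-like, and by Th17 and MAIT cells that might slip through the lineage gate. IL-1β, IL-23 and TGF-β support IL-17 production in such populations.

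Now imagine that no ILC2 switches at all. We could still see a few percent positive in the test wells and almost none in the controls, which lack those signals. IL-33 and TSLP would also expand ILC2s and dilute the contaminants. The controls therefore establish cytokine dependence but leave cell identity open.

Our co-stains can help. IL-17A in cells also making IL-5 would favour an ILC2 origin, while IL-13 is less decisive because ILC precursors can acquire it. Cells making IL-17A alone could be either contaminants or fully converted ILC2s.

We can conclude that the cocktail induces or expands IL-17A producers in this mixture, but we cannot yet call it switching. Conversion is plausible, and contamination could explain all of it. To decide, we should index-sort single CRTH2+ ILC2s, confirm that the clones make type 2 cytokines and lack CD3, then split each between the conditions. IL-17A appearing within those clones would demonstrate plasticity.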